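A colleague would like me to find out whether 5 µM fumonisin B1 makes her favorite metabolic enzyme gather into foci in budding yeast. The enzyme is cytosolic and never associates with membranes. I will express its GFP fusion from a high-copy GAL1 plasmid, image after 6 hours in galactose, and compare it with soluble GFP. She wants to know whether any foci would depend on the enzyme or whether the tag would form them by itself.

This drug and vector make me pause over the control. When sphingolipid synthesis is disrupted, overexpressed GFP with a short plasma membrane anchor forms inclusions in most cells, although soluble GFP remains evenly spread. If I were studying a membrane-binding protein such as α-synuclein, I would need anchored GFP alongside it before calling anything specific.

But that behavior of GFP depends on the anchor, and this enzyme never goes to a membrane. Soluble GFP already shares its compartment and its tag. An anchored version would introduce a property that the enzyme lacks and would not help answer her question.

So I'll grow both strains, split each between drug and solvent, and induce them together. I'll check that the two proteins reach similar levels, image with identical settings, and count cells with foci from coded files.

If the drug increases foci of the fusion while GFP alone stays diffuse, I'll tell her that the response depends on the enzyme portion. I'm going ahead with soluble GFP as the matched control.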